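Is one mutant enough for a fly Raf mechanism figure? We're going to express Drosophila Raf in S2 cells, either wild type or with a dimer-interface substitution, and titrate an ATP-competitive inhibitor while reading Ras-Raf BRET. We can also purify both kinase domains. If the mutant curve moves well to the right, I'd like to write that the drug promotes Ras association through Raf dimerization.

A rightward shift won't establish that alone. An interface mutation can weaken inhibitor binding itself, as happens with some inhibitors on a purified human RAF kinase domain, and less bound drug would also move your curve. Whether fly Raf behaves this way is not established, so measure it.

Titrate your inhibitor against a fluorescent ATP-site tracer on both purified domains by time-resolved FRET. Determine the tracer Kd separately for each and, with little ligand depletion, calculate Ki = IC50 / (1 + [tracer]/Kd). Use less protein if the IC50 approaches its concentration, or a difference could be hidden.

Next, measure Raf-Raf BRET and Ras-Raf BRET for both variants over the same doses. You need a mutant that binds normally and forms no drug-induced dimers. Remaining dimers make the test inconclusive. If affinity drops, the first thing to try is dosing confirmed to saturate both proteins in cells, followed by a different inhibitor or substitution.

If a pair passes and loses Ras association, write that the result supports dimer dependence. If none passes, show the curves and call the requirement unresolved.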